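After three weeks in cold, short days, the ovaries of young fruit flies can hold almost no yolk. Weeks later, in the same cold, yolk is back, probably because the arrest weakens. A condition can stay constant while its best-known sign disappears, misleading anyone who looks only late.

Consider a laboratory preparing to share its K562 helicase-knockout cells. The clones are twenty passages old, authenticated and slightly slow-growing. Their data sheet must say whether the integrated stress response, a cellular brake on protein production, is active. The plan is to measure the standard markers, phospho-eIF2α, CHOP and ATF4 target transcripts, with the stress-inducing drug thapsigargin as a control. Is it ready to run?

This is another late look at an unrelenting condition, whose signs may have ebbed. The missing gene is the cold, and the markers are the arrested ovaries. Probably through adaptation, all can appear normal during mild activation, so the sheet could falsely promise unstressed cells. Thapsigargin vouches only for large signals.

Fly researchers can sample earlier, but these clones' first days are gone. The plan needs a measure of ATF4 translation, which modest evidence suggests stays informative. Use a red reporter controlled by ATF4's upstream open reading frames, with an internal green reference, and compare clones with parental cells by flow cytometry on four days. Write "active" if the ratio is consistently higher and falls back both with the inhibitor ISRIB (500 nM, 24 hours) and with the gene restored.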